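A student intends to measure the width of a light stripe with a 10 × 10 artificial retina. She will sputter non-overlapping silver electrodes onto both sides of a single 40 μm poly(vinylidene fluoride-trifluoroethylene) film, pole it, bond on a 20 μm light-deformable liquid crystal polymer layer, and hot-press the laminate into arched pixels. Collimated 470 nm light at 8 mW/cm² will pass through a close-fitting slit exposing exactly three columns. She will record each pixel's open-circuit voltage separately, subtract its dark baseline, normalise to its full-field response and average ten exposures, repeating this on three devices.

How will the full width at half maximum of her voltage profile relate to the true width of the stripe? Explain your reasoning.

Collimated light and a close-fitting slit give sharp edges, while separate electrodes on an insulating film keep each pixel's charge local. After baseline subtraction and normalisation, the three lit columns should read near one and the others near zero.

The continuous laminate could pass some strain to unlit neighbours, but it is thin and flexible, so deformation should stay mostly within each arch. Even a 10% signal in both neighbouring columns would widen the interpolated profile only from 3.0 to about 3.1 pitches. The half-maximum crossings therefore fall almost midway between lit and unlit columns, and the full width at half maximum will be about three pixel pitches, matching the stripe.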